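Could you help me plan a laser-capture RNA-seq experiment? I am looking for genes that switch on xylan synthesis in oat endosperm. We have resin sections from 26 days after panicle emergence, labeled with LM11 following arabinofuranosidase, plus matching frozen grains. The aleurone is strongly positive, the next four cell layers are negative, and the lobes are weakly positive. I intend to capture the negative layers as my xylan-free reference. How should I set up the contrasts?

Check the reference tissue before you capture anything, because it very likely contains xylan. At this stage, the layers under the oat aleurone remain almost unlabeled after arabinose removal but bind LM11 strongly after NaOH. Acetyl groups, which your enzyme cannot remove, are the likely obstacle. Your contrast could therefore compare two tissues that both make xylan and miss the genes you want.

1. Return to the resin blocks and cut serial sections from several grains. Soak them for 30 minutes in 2 M urea to swell the walls, then rinse well with PBS.
2. Pilot the NaOH treatment around 0.1 M for 30–60 minutes at room temperature. Try several concentrations and times, and keep the gentlest that gives plateau labeling without damaging or lifting sections.
3. Run that condition beside neighboring sections given arabinofuranosidase or buffer only. Add a lichenase comparison if possible, since mixed-linkage glucan can also obstruct binding.
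4. Rinse until neutral, typically with three five-minute PBS washes, and block for half an hour in PBS containing 1% BSA.
5. Add LM11 in the same blocker for an hour or more at room temperature, continue overnight at 4 °C, and apply your secondary antibody.
6. Verify on alkali-treated sections that xylanase eliminates binding, as should preabsorbing LM11 with wheat arabinoxylan.
7. Image each intended capture zone at fixed settings, and classify it from the alkali-treated series.

If the four layers label, drop the positive-versus-negative design. You can still capture aleurone, subaleurone and inner endosperm from replicate plants and analyze them as tissue contrasts. To find genes associated with onset, sample a time course and repeat the pretreatment comparison at every age, since masking can delay first detection by well over a week.

Do not use fluorescence as a measure of xylan in the expression model. The evidence for this pattern is qualitative, and acetylation remains unproven because alkali also breaks ferulate esters and loosens walls.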